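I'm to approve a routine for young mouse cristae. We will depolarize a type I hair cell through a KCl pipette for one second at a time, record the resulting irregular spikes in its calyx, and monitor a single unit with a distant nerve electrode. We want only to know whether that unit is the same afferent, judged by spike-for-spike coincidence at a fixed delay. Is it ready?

Electrical pickup from the command is the standard worry, but one-second steps leave plenty of spikes well clear of the edges.

I do notice a stimulator loaded with something that can excite the target directly. If the hair cell seal fails, positive commands can still drive the calyx, probably through expelled K+, and imitate transmission. To claim transmission, I'd need presynaptic capacitance and gated currents from those sweeps.

But our question is whether two electrodes share one neuron. A spike travels down the same axon whether the hair cell or the pipette provoked it. Stray K+ might recruit a neighbour, but it wouldn't make that neighbour copy an irregular train spike for spike. The seal could fail without changing the answer, so I'll approve the routine and score coincidences as planned.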